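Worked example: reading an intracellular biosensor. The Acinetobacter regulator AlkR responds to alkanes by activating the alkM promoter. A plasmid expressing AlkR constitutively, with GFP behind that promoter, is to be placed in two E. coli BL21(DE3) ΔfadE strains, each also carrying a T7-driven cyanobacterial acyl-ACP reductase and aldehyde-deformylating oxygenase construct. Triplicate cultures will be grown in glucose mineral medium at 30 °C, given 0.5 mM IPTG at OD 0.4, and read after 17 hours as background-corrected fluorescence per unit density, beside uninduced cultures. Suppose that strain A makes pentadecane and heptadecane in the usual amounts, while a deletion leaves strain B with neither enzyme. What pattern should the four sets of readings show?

The fluorescence reports GFP accumulated from the alkM promoter, so it depends on AlkR meeting an activating ligand inside the cell. Pentadecane and heptadecane fall within the long-chain range that this regulator senses. Because strain A makes them internally, poor uptake across the outer membrane is no obstacle, and 17 hours in aerated culture allows ample time for synthesis and GFP maturation.

One possible false signal is activation of the sensor by IPTG itself. To mislead, this would have to rival the alkane response. However, IPTG is a polar galactoside that acts through LacI, bears no resemblance to an alkane, and has no known route to AlkR or the alkM promoter. Induction can slow growth and shift fluorescence per unit density somewhat, but a large artefact is unlikely. Induced strain B receives the same IPTG and would expose any direct activation.

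The reductase also makes fatty aldehydes, some of which the host reduces to alcohols. Strain B lacks these too, so the comparison strictly establishes a response to the pathway's products. Any contribution from them would add to the signal in the same culture and leave the predicted order unchanged. Both strains share the fadE deletion, so its effects on fatty acid metabolism do not separate them.

Leaky T7 expression could give uninduced strain A a little alkane. It would have to nearly saturate the sensor to erase the induction response, which is unlikely in glucose mineral medium, where basal expression is restrained. If no alkane were made or sensed, all four sets would lie near the promoter's basal level.

Induced strain A should therefore be clearly the brightest. Uninduced strain A should be low, perhaps slightly above baseline, and strain B should remain at about the same basal level with or without IPTG. That pattern supports detection of intracellular alkane production.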